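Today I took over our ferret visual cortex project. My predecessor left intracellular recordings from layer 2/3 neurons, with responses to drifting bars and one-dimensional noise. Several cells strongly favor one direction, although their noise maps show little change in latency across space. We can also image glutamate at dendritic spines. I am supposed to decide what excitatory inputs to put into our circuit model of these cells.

My first impulse is to use identical inputs, since latency barely changes. But the electrode reports a sum. Inputs with the same time course could differ in width, orientation or surround, produce selectivity approaching that of a timing gradient, and leave no recognizable mark on that sum. Spine mapping therefore has to be the core of the project.

I will keep each region to one spine and show independent black or white bars at several orientations, scaled from pilots, until split halves agree. Onset averages in 20 ms bins will give me central kinetics, half-maximum width, elongation and surround. I will regress these on each field's visual position along the preferred axis, grouped by neuron and ferret.

I also need flashes and motion, both to spot already tuned spines and to see whether wider fields prolong only the motion response. Then I will sum the fits and equalize properties one by one to see which carries the selectivity.

These ideas rest on feedforward models, so I will require good predictions of held-out speeds. Inhibition remains an open question.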